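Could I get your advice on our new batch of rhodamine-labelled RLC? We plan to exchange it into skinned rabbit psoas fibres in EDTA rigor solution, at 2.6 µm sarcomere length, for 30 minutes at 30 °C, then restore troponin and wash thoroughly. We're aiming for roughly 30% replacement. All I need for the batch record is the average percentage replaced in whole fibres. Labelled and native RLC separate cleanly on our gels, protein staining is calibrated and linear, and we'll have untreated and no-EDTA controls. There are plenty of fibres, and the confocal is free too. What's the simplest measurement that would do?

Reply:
Since you need a whole-fibre average, the question is whether the labelled share of RLC in a gel lane really represents replacement. The main way it could mislead you is if labelled protein sticks in the lattice without displacing anything. Thorough washing should remove most of that, and your no-EDTA fibres will show how much remains when magnesium keeps the native chain largely in place. They may undergo a little true exchange at 30 °C, so their labelled band is, if anything, a generous estimate of sticking.

EDTA could also strip native RLC and leave some heads vacant, which would inflate the labelled fraction. With labelled RLC available throughout a partial exchange, I would expect most vacated sites to refill. The essential light chains stay bound under these conditions, so any substantial shortfall in total RLC relative to them would already be visible beside your untreated lane. The treatment removes some troponin as well, but you are restoring it, and it doesn't enter the ratio.

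Would the confocal add anything? It could show whether label sits in the A-bands and whether the fibre core exchanged less than the edge. Those matter for some mechanical or orientation experiments, but dissolving whole fibres averages over them, exactly as your record requires. Fluorescence also cannot see native RLC, so turning brightness into a percentage would require another calibration. Your protein stain already measures both forms, cleanly separated and within a linear range, and comparing them in one lane cancels differences in fibre size and loading.

I would dissolve a few washed fibres per sample, run them alongside the two controls you have planned, and use densitometry of the protein stain. Divide the labelled RLC by the sum of labelled and native RLC, multiply by one hundred, and record the mean across samples. At around 30% replacement both bands should be comfortably measurable. I'm confident that this is sufficient for the batch record, and you can leave the confocal free.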